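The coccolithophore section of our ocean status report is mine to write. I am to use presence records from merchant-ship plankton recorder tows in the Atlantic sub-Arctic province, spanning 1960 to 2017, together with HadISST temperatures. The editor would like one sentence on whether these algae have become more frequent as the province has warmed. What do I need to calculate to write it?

First I'll fit temperature = month effect + a × latitude + b × year twice, to the HadISST cell-months matching the tows and to the whole provincial grid, then compare b and its 95% intervals. Simply quoting regional warming would mislead, because sampled locations in this province don't track it. They can stay flat or cool while it warms, even with latitude and month included.

I expect different slopes, so my sentence will give the coccolithophore trend in the samples, with both temperature rates, and make no province-wide claim.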